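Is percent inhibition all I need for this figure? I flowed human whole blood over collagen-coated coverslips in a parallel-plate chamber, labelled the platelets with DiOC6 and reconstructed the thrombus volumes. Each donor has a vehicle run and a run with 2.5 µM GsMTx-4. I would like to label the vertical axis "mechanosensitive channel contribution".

Your use of whole blood matters, because its ectonucleotidases keep P2X1 working, and that channel helps build thrombi. Your GsMTx-4 concentration also suppresses P2X1 calcium responses by around 40%, so inhibition against vehicle can overstate mechanosensitive involvement. Rerun with two additional conditions: 1 µM NF449 to block P2X1 completely, and NF449 together with GsMTx-4. For every donor, plot 100 × (1 − volume with both drugs/volume with NF449 alone). Label it as the P2X1-independent, GsMTx-4-sensitive component, and say in the legend that NF449 alone is the denominator.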